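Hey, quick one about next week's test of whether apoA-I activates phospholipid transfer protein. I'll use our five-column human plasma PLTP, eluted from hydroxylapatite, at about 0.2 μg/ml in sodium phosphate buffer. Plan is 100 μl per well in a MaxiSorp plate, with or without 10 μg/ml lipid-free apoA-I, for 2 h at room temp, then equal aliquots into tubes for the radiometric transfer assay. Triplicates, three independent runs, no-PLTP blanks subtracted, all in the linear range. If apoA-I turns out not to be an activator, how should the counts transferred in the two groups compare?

I'd expect higher counts with apoA-I even if it isn't an activator, possibly much higher, because the PLTP-only wells will lose more protein to the plate.

You're putting just 20 ng of PLTP into a well designed to bind several hundred nanograms of protein, with no carrier, for two hours. That's essentially an ELISA coating step, and whatever sticks stays behind when you take the aliquot. The other wells contain 1 μg of apoA-I, a 50-fold excess by mass and enough to occupy much of the surface, so more PLTP stays in solution. Your equal volumes will therefore contain unequal amounts of PLTP. No-PLTP blanks can't correct for that, and the difference could reproduce nicely in all three runs.

I'd switch to low-binding polypropylene tubes and put the same carrier in both groups, say 0.1 to 1 mg/ml fatty-acid-free BSA. Include an aliquot assayed immediately after dilution to check recovery. Once PLTP alone keeps its activity through the incubation, a non-activator should give about equal counts in both groups.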